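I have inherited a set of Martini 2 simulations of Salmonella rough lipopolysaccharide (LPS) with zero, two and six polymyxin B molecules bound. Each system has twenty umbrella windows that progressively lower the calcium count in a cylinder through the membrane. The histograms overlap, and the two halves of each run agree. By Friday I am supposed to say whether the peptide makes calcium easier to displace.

First I need to know whether these windows share a physical state. In Martini 2, calcium loss can freeze nearby sugars, ions and water, and polymyxin may bring this on at milder depletion. That could make a peptide that eases displacement appear to hinder it. Matching halves prove little, since a frozen patch hardly changes.

For every window, I will average separate lateral density maps of calcium, LPS core and headgroup water over the final microsecond. Moving beads blur, while frozen ones leave sharp spots. Water matters most because LPS is sluggish anyway. Over that same interval, I will calculate each lipid A phosphate's fluctuation, RMSF = √⟨|x − ⟨x⟩|²⟩, and plot the mean against calcium density. Freezing begins where the maps sharpen and RMSF falls below that of the unbiased, peptide-free membrane.

I will compare profiles only where all three systems stay mobile, which is a precaution rather than a validated correction. If no such range exists, I will report that binding and freezing cannot be separated. The evidence covers just one membrane composition, so I also want atomistic runs with and without peptide.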